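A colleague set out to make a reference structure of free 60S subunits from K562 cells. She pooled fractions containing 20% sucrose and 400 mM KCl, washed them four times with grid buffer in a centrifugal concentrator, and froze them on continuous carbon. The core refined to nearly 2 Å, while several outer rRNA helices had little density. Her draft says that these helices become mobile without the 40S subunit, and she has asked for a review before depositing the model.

The claim of mobility is premature. The washes removed nearly all the sucrose, which helps contrast but can leave free subunits aggregated or disordered at their surface. Neither the carbon film nor the excellent core excludes such damage.

She should first see whether the weak helices lie on one face, as contact with an interface might cause. The more important check is a new preparation that retains sucrose throughout.

1. Add five volumes of diluent to fresh fractions, once only, to reach 12% sucrose and 100 mM KCl. The formula (6 × target − pool)/5 gives 10.4% sucrose and 40 mM KCl for her diluent. It should also contain 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT.
2. Bring the subunits to about 2 µM in the concentrator, with no further exchange. This stock may be snap-frozen.
3. At the plunger, mix one part stock with nine parts 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT. The sample is now 200 nM in 1.2% sucrose. Any other dilution needs its own sucrose adjustment.
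4. Leave 4 µL on glow-discharged thin carbon for 40 seconds at 4 °C before blotting and plunging.
5. Reconstruct the old and new samples from the same number of particles, and filter both maps to around 6 Å.

If the helices reappear, their absence was probably an artefact and the claim should go. If they do not, mobility becomes more plausible, although unproven. The L1 stalk and expansion segments tend to remain weaker in any case.

Neither the best concentration nor the way sucrose acts is established. She should therefore bracket 1.2%, judging aggregation against contrast, and if possible examine ice thickness, particle depth and clustering at hole edges by tomography.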